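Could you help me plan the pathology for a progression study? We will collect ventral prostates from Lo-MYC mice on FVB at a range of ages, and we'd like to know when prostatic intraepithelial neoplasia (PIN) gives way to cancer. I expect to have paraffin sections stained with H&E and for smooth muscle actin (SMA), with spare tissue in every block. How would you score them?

Cribriform PIN in these animals frequently loses almost its entire SMA sheath without visibly invading, and it usually holds on to some basal cells. Dating cancer from SMA loss could therefore put onset too early.

Add keratin 5 or p63 on an adjacent section, using benign glands to confirm the stain works. Let SMA direct you to suspect edges, but call invasion only where epithelium extends into stroma. That requirement matters most.

Keep glands with luminal bridges and no extension as PIN, noting any complete breaks in SMA. Record small buds entering stroma through such breaks as apparent microinvasion, even when basal cells remain or atypia is mild. Save unequivocal carcinoma for infiltrating glands with no basal cells, and confirm those on a deeper section. Expect most microinvasive foci to fall short of that standard.

It isn't settled whether a gland with a complete break and lingering basal cells has started invading, so the strict count alone might date onset too late. Plot apparent microinvasion and unequivocal carcinoma against age as two separate curves.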